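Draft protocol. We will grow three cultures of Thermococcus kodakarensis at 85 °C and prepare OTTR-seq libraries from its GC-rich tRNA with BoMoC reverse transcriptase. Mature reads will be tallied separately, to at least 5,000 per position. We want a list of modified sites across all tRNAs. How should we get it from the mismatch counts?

Comments. Sampling noise is the obvious concern, but 5,000 reads per position takes care of it. What matters more is that you are seeking a few exceptions among thousands of ordinary cases, where even occasional misreadings can rival the true finds. Daily brain imaging overcounts new synaptic terminals in this way, because existing ones that merely moved are scored as new.

Your ordinary cases are unmodified bases, and in these libraries G and C happen to be the noisy ones. They often exceed 5% mismatch and pass even a base-specific test, so a uniform 5% cutoff would pad your list. Make the cutoff depend on the base.

1. Set each reference base's background at the 75th percentile of its rates.
2. Test sites against that background, requiring Benjamini–Hochberg adjusted p < 0.05.
3. Call significant sites high-confidence above 10% for G or C and above 5% for A or U.
4. List weaker significant sites separately as moderate-confidence.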